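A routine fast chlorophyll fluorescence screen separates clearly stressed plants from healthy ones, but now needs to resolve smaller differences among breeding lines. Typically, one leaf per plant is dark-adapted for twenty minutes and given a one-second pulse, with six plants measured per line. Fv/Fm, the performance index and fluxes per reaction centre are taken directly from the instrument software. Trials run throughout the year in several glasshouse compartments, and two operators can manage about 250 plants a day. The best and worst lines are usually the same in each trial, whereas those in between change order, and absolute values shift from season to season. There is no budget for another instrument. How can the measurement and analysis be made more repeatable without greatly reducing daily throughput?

The biggest gain will probably come from blocking, since middling lines may differ less than days and compartments do. Measure one plant per line in each randomised block, with three common check lines and one operator per block. Fit a mixed model including trial, compartment, block and line by trial interaction, then report adjusted values with intervals, accepting some ties.

Standardise leaf age, clip position, watering, pulse intensity and measuring hours. Extend dark adaptation to 30 minutes, clipping ahead to preserve throughput.

Screen raw traces and choose one or two parameters by their repeatability across trials, remembering that the performance index amplifies noise. Standard fluxes per reaction centre ignore excitation sharing between PSII units (connectivity), which may shift with seasonal light. Try multiplying them by 1 + C, where C is each trace's early-rise curvature constant. This correction is model-based and sensitive to noise, so compare both versions' repeatability.

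First, measure three leaves on 30 plants. If variation within plants dominates, use two leaves routinely. Otherwise, add plants and trials for lines near the selection threshold.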